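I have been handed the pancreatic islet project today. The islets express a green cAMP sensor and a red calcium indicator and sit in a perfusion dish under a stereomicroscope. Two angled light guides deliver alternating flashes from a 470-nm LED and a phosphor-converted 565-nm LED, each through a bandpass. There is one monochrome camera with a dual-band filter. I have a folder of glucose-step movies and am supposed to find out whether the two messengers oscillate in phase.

I should put a 450-nm longpass on the 565-nm light guide before trusting any phase estimate. My instinct was to worry only about blue light exciting the red indicator. But the phosphor LED has a second peak near 425 nm, possibly outside its bandpass's blocking range, and these guides bypass any dichroic. Violet would excite the cAMP sensor, and my camera would count that emission as calcium. A shared signal could make the oscillations look more synchronous than they are.

I will check the full LED and filter curves, then image islets carrying only the green sensor, with the longpass on and off. I know of no reliable estimate for this sensor, so I need my own. If the 565-nm frames lose more than the filter's usual transmission cost, the movies need retaking.

Once those frames are clean, I can calibrate the red-into-green fraction C with purified protein and a blank. If it matters, I will use F470 − C × F565 before ΔF/F, and then measure phase.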